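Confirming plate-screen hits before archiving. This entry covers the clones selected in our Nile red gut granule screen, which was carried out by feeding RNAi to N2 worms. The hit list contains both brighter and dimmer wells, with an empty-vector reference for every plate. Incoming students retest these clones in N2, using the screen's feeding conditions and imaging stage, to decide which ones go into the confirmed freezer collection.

Screen hits combine real effects with favorable noise, so retests usually give smaller values. Strong reversals become a concern when hits move from an RNAi-enhanced strain to wild type, changing knockdown depth and tissue reach. Both rounds here use identically fed N2, so ordinary confirmation applies.

1. Repeat each clone on independent plates, because worms sharing a plate share its quirks.
2. Calculate log2(knockdown/empty vector) within each batch to offset staining differences.
3. Archive clones that reproduce their original direction, and record the retest estimate, since selection inflated the first.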